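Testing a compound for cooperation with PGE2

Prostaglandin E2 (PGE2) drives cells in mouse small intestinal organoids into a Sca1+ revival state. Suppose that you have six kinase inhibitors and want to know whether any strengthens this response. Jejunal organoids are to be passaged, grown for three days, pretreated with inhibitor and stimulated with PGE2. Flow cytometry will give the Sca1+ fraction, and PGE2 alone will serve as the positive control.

Move the pretreatment to Day 1. In these organoids, 500 µM melatonin enhances the PGE2 response when added on Day 1, but not when added on Day 3. PGE2 itself works at both ages, so the planned control can pass in an experiment that misses a real enhancer. One possible reason is that melatonin can only sustain an early, temporary burst of activity in the regulator YAP. Whether the inhibitors share its timing is unknown.

For each inhibitor, prepare five conditions: vehicle, inhibitor, PGE2, inhibitor plus PGE2, and 500 µM melatonin plus PGE2 as a reference. Pretreat on Day 1, then stimulate with 500 nM PGE2. Match all controls for age, because younger cultures respond more strongly to PGE2. Expect melatonin to slow growth and budding reversibly, without extra cell death.

Subtract the vehicle's Sca1+ fraction from every other condition. An inhibitor is an enhancer if the rise with the combination exceeds the two separate rises added together. Give any inhibitor that has failed only on Day 3 a Day 1 test before discarding it.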